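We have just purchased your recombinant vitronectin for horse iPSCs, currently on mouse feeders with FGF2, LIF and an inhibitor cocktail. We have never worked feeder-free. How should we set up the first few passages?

Keep your FGF2, LIF and inhibitors unchanged at first, and use feeder-conditioned medium to ease the transition, since vitronectin replaces the feeders' attachment surface but not their secreted factors. Freeze a few vials beforehand and keep a feeder plate going as your backup.

Coat tissue culture six-well plates with 1 mL per well of vitronectin at 10 µg/mL in PBS, about 1 µg/cm², for an hour at room temperature, and don't let them dry. Follow the product sheet if it specifies a different plate or buffer. Condition your medium on inactivated feeders for 24 hours, filter it, then add fresh factors and inhibitors.

Start with healthy cultures at about 70% confluence. Pick undifferentiated colonies or lift them with collagenase IV, then let the clumps settle for five minutes and discard the feeder-rich supernatant. Plate densely, at about 1:2, with 10 µM Y-27632 for the first 24 hours, and feed daily. Set up parallel wells in fresh medium with and without 10 to 20 ng/mL Activin A, as you may not need conditioning. Skip the Activin if your cocktail contains A83-01 or SB431542, which block its receptor.

Passage at 70 to 80% confluence, usually every three to five days, using 0.5 mM EDTA for three to five minutes. Keep small clumps and split 1:3 or 1:4. Some flattening and differentiation are normal early on, so scrape away bad patches. Once growth is steady, reduce conditioned medium to 50%, 25% and zero over successive passages.

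If attachment is poor, double the coating and pipette less, then try laminin-511 or Matrigel. If cells attach but differentiate, look to the medium: go back one weaning step and increase FGF2. If your line depends on doxycycline-inducible transgenes, maintain the doxycycline throughout.

Around passage five, compare OCT4 and NANOG with the feeder culture using antibodies known to work in horse, check the karyotype and bank the adapted cells.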